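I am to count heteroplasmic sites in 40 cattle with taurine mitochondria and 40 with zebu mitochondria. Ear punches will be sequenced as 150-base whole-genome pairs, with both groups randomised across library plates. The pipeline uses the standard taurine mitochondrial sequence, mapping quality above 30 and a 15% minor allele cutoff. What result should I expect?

A contaminated plate is the obvious fear, but randomisation should stop that from favouring either group.

What bothers me more is that only one group resembles the standard against which both are measured. If a score responds to some side property of the samples, whichever group has most of it will stand out, whatever the biology. Rarity maps go wrong like this: a species recorded only once is assigned a tiny range and a huge weight, so collecting sites full of poorly known species look like havens for rare ones.

My side property is distance from the reference. I couldn't deduce its effect, but in donkeys it adds mixed calls, even with deep coverage and filters like mine. Perhaps true reads drop out in divergent stretches, leaving a larger share to nuclear copies. So I expect the zebu group to score higher, and I could mistake that for less faithful mitochondrial maintenance. For cattle this is only a suspicion.

Since a reference from another deep lineage can inflate heteroplasmy, I'll use the first mapping just to confirm lineages, and discard nobody. Then I'll choose a complete sequence near the root of each lineage, map all 80 animals to both with identical settings, and compare references within each group by a rank test. Bias should show as each group doing worse on the other's sequence. The counts I filter and report will come from zebu mapped to zebu and taurine mapped to taurine.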